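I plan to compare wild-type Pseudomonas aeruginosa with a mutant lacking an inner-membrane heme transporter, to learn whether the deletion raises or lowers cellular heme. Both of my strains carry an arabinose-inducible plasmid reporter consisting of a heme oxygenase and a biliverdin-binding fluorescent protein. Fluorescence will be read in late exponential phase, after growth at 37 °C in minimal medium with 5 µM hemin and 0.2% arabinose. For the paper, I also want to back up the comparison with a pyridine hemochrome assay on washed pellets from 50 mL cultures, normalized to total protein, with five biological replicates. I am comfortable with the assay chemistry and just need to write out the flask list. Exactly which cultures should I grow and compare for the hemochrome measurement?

The obvious list is the two reporter strains, grown exactly as for fluorescence. But I need to consider what the reporter does: its heme oxygenase destroys heme to make biliverdin. Induced throughout growth, it could lower the quantity being measured, and unequally if the mutant replenishes heme more slowly. Hemochrome measurements on those cells might then agree with the fluorescence because both reflect the same disturbance.

Would 5 µM hemin make that drain negligible? I cannot assume so when the strains differ in heme transport. Would omitting arabinose suffice? Arabinose promoters can leak in P. aeruginosa, so cells without the reporter are cleaner. The native heme oxygenases should stay, as they belong to the biology being compared.

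Arabinose itself is not an appreciable carbon source for this organism, so I would keep it to match the medium. Hemin must also stay, although it can stick to cells or sediment with them. The assay will count that material, along with periplasmic and protein-bound heme, whereas the reporter samples accessible cytoplasmic heme.

I would grow ten 50 mL cultures: five of wild type and five of the deletion mutant, both without the reporter plasmid, each from an independent colony. Use the same minimal medium with 5 µM hemin and 0.2% arabinose, omit the plasmid's antibiotic, and grow at 37 °C to the same late exponential stage. Compare heme per milligram of protein between the two genotypes. Add one uninoculated flask, processed identically, to check for sedimenting hemin, though it will not reveal surface binding.

I am confident that this is the right comparison for the deletion's effect on total cell-associated heme, but less sure of the direction. Loss of an importer should lower cytoplasmic supply, yet periplasmic accumulation could offset that in the pellet.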